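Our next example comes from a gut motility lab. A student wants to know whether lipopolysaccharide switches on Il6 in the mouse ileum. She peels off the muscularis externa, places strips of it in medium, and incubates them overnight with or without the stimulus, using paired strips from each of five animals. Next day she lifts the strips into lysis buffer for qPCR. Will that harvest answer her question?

What went into those wells was peeled muscle coat, with no mucosa on it. That matters because villi belong to the mucosa. When you culture full-thickness ileum overnight, villi come away into the medium and can take the measurable response with them. You would then spin them down and analyze them apart from the wall. Her strips have no villi to lose, and the muscle, nerve plexus and resident macrophages she wants to study come out together in her forceps.

So yes, her harvest is right. She should homogenize each strip promptly, purify the RNA, and reverse-transcribe equal amounts. She measures Il6 and a reference gene that holds steady under treatment, then subtracts the reference Cq from the Il6 Cq. For each animal, she takes the stimulated difference minus the unstimulated difference. Two raised to the negative of that number is her fold change.

She tests those five paired differences on the cycle scale and reports the answer as the response of the ileal muscularis.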